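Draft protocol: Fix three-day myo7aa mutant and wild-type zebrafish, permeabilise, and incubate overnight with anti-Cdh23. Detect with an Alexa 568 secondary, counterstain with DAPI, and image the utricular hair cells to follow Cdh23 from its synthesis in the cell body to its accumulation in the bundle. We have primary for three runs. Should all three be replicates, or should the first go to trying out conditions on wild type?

Comments: The draft follows a cargo from where it is dilute to where it is concentrated, and assumes one sensitivity will cover both. Wherever the dilute pool lies under the detection limit, its depletion leaves the picture unchanged, while reduced delivery may still light up the endpoint. Replication only repeats the false match.

Three runs as written would probably give labelled bundles and empty cell bodies throughout, and we would miss the mutants' severe loss of cell-body Cdh23. Spend the first on wild type, and use it to change the detection. Conjugated secondaries can fail to show this pool even in normal larvae, whereas tyramide amplification reveals it.

1. After the primary, wash, postfix for 20 minutes in 4% paraformaldehyde, rinse and reblock.
2. Apply biotinylated secondary at 1:250 overnight at 4°C, then wash.
3. Premix avidin and biotinylated peroxidase, each 1:100 in azide-free block, for 20 minutes. Apply for 25 minutes and wash.
4. Develop in 1:50 fluorescent tyramide, trying times around 20 minutes. Choose one that shows cell bodies clearly before the reaction levels off, judged against no-primary and Cdh23-deficient controls.
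5. Use those conditions for both genotypes in the remaining runs, with a parallel Alexa 568 set for the bundles.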